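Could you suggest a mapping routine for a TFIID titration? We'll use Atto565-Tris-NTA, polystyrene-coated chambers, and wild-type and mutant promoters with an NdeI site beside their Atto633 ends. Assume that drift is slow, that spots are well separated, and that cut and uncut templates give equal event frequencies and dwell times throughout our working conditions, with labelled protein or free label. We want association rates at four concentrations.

Whenever a labelled molecule represents a native one, I ask whether the label changes its behaviour. A dye can, for unknown reasons, turn a soluble peptide insoluble. With your pair, the concern would be Atto633 attracting the protein's label and adding false arrivals at the promoters, which is why people cut it off after mapping.

But if the dye were contributing arrivals, removing it would lower their frequency. Your cut and uncut templates behave alike under the very conditions you'll use, so digestion has nothing to correct.

Map the intact templates and fiducial beads, start recording, and inject TFIID. Correct drift, score first arrivals at the saved positions, and account for background using DNA-free sites. Then fit the rates against concentration.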